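When am I entitled to call something off? I've been reading about mouse fibroblasts immortalised with large T, a protein that inhibits the damage regulator p53. People treat them as p53-free, yet heavy, lasting DNA damage still turns on its target genes, probably by activating enough of the restrained protein.

Then there is the high-copy plasmid built for T7 polymerase. In E. coli without that enzyme, it can still make more of a scarce protein than the cell normally does, possibly using host polymerase. In each case a label saying "inactive" conceals a sizeable output.

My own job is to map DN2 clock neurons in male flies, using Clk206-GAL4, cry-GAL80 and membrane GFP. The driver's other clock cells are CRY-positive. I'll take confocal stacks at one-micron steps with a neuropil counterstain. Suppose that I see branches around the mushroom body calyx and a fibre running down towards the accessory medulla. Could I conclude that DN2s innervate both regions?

That conclusion would rest on another unverified zero. GAL80 corresponds to large T, GAL4 to p53, and GFP to the target genes. The plasmid is a looser match, but it reminds me that a weak source can fill a sensitive readout. Any escape would lend my DN2s branches that they don't own.

So no, I couldn't. GAL80 can leave whole groups labelled even though they express the gene that supplies its promoter, probably because levels of the two proteins differ between cells. In this genotype s-LNvs and DN1as persist, and my supposed branches fit DN1as well, with s-LNvs sharing the descending route.

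I'll retain all the parent driver's types until I've observed their silencing. I'll add anti-PER and anti-PDF, inventory the somata in every brain, and mark off those two known arbors first. Inseparable overlaps stay unassigned. What remains is provisionally DN2, pending confirmation of its branches and endpoints with a cleaner driver.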